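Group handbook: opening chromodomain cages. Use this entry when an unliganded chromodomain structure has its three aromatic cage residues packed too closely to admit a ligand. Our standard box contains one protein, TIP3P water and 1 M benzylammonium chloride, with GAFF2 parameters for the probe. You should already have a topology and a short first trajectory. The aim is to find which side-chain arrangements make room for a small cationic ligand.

1. Plot the ring-centre radial distribution function and measure cluster sizes. Lasting stacks with a strong 3.5–6 Å peak mean that fewer probes are free to open the cage. Positive charge does not rule this out.
2. If they stack, fix a chargeless dummy at each ring centre. Give dummy pairs a 12-6 Lennard-Jones potential with Rmin = 12 Å (Amber's Rmin/2 is 6 Å) and ε = 0.0001 kcal/mol, which makes close ring contact prohibitively costly.
3. Zero every Lennard-Jones pairing between the dummy and other types with ParmEd's changeLJPair, or it will also push away protein and water.
4. Repeat the plot, looking for no stacking peak and a plateau near one. These settings come from isoindoline alone and may need adjusting.
5. Run ten 20 ns replicas, dropping each first half to allow mixing. Run acetonitrile separately, without dummies, because different probes can reveal different states.
6. Cluster by cage side-chain RMSD and inspect the volume and width of even rare states, since most frames will be closed. Validate by docking known ligands, aiming below 2 Å RMSD.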